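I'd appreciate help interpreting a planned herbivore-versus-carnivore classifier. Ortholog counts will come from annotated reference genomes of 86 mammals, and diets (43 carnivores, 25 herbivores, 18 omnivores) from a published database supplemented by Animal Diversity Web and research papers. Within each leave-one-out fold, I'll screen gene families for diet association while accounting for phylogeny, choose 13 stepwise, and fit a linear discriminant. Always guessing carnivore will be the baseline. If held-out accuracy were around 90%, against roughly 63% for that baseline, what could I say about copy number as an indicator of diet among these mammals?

I'll start with the counts. Setting aside the omnivores leaves 68 species, so always guessing carnivore gets 43 right, while 90% means about 61. The gain is roughly 18 species.

Could disputed diet labels account for that? Sources mostly disagree at the boundary with omnivory, and rarely over whether an animal is a herbivore or a carnivore. Reassigning several species would mainly change which borderline cases enter the analysis. Even if five correct predictions became errors, accuracy would be about 82%. Refitting could shift that somewhat, but I wouldn't expect labels chosen independently of copy number to manufacture the gap.

I also wonder about overfitting with 13 predictors and 68 species. Because screening and stepwise selection are repeated within each fold, the held-out species cannot influence its own classifier, so overfitting would show up as poorer accuracy.

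Finally, close relatives remain in training and share both diets and gene counts. Phylogenetic screening reduces reliance on ancestry without eliminating it. That could matter considerably for predicting an unsampled order, which would need whole clades held out, but it doesn't invalidate prediction among these mammals.

I would say that copy number is a useful indicator of herbivory versus carnivory in this set, classifying about 90% of held-out species correctly, some 27 percentage points above baseline. Seven errors also means that at least 18 of the 25 herbivores are recognised. I wouldn't extend the claim to omnivores, or conclude that the selected families are dietary adaptations.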